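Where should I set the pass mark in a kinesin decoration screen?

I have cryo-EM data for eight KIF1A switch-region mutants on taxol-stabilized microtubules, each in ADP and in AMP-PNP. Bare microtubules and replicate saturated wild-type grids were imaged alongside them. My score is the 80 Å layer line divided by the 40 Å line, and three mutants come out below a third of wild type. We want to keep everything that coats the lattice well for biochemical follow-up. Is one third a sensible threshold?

You are varying switch residues and nucleotide, and either could change how rigidly a bound head sits. Your score cannot separate that from coverage. The 80 Å intensity goes roughly as f² × exp(−4π²σ²/80²), with f the occupancy and σ the root-mean-square axial displacement in ångströms. A full coat with σ = 15 Å gives about a quarter of the rigid signal and could fail your screen. Dividing by the 40 Å line doesn't cancel the effect.

Score the amount of motor density instead.

1. Look through the images for a shaggy coat, which hints at mobile heads. Remove damaged microtubules and note how often they occur.

2. Align and sum segments in real space, regardless of how decorated they look. Match protofilament number and defocus to your controls.

3. Average each sum along the axis, scale to the tubulin wall, and integrate the density outside it to get M. Make the band broad enough to catch smeared heads. This matters most, because peak height would penalize wobble all over again.

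4. Compute C = (M − M_bare)/(M_saturated − M_bare). Take your pass mark from the spread of C in the saturated replicates, and bootstrap over micrographs for uncertainty.

5. Now return to the summed power spectra. High C with a strong line means an ordered coat. High C with a weak line means a disordered coat, which passes. Only low C makes a sample a candidate for dropping.

6. Co-sediment the conflicting and borderline cases in their imaging buffer and nucleotide, with a tube lacking microtubules to reveal aggregation. Include ADP samples, since mutants can bind tightly in that state.

Direct evidence for this approach is limited, and C needs validating against your controls and pellets, particularly as very mobile heads can vanish from averages. If you later want high-resolution structures, the layer line will be useful for choosing among the mutants that pass.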